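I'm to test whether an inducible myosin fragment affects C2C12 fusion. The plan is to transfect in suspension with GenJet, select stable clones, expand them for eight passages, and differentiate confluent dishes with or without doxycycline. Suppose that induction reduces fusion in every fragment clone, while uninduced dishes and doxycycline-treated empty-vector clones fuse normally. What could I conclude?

I'd be judging function after harsh handling, which can make healthy cells seem deficient. Pancreatic slices respond weakly to glucose on the day they're cut, probably from passing stress.

Suspension transfection with GenJet does impair C2C12 differentiation when that follows directly. For a transient experiment, I'd transfect attached cells at 95% confluence in minimal serum-free medium, and differentiate after 3.5 hours.

That explanation, though, needs recently treated cells. Mine would be their descendants, eight passages on, and the uninduced dishes would share their history yet fuse normally. The empty-vector clones would also clear doxycycline itself.

I could conclude that expressing the fragment at this level reduces fusion in these cells. I'll keep the suspension step and read the comparison at face value.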